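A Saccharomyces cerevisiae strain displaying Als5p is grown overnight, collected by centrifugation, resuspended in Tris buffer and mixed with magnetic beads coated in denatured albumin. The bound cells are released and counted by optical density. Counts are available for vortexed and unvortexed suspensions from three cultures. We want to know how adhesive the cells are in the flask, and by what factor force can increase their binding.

Start with what produces a count. Force is thought to expose amyloid-forming segments that gather Als5p into high-avidity patches, so binding depends on earlier handling. Let U be the binding of untouched cells, p the factor contributed by pelleting and resuspension, and v the further factor from vortexing. Setting buffer chemistry aside, the existing counts are

S = U × p and V = U × p × v.

Their ratio gives only v. Because p cancels, a clear vortex response cannot show that S is a baseline. Expect p to be roughly 1.7 even with gentle resuspension. That estimate rests on one strain and spin setting, so it cannot serve as a correction factor. U must be measured, which dictates the procedure.

1. To make centrifugation unnecessary, grow and assay in one buffered medium, such as synthetic medium with 50 mM MOPS at pH 5.5. MES buffers better at that pH.
2. Read density on an aliquot that you then discard. Dilute gently with matching medium if needed.
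3. Swirl just enough to suspend the culture, and slowly pipette 1 mL per tube.
4. Add about one bead per ten cells. Shake at about 170 rpm for no more than ten minutes, holding both settings constant, since the assay itself activates cells within about fifteen.
5. Capture the beads magnetically, wash once gently, and release cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 with your own calibration. The count includes aggregated cells.
6. Alongside U, prepare S by spinning and resuspending in the same medium, and V by also vortexing for one minute at 2,500 rpm. Use triplicates from at least two cultures. Empty-vector and amyloid-impaired controls should show no activation.

U is then the baseline, S/U is the handling artifact, and V/U is the full inducibility. Any essential buffer exchange must first reproduce U when rehearsed with the culture's own medium.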